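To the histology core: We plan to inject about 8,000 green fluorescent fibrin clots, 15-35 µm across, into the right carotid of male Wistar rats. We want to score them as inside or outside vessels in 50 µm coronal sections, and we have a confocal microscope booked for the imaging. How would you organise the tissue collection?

Thanks for asking before you start. You will be counting something that the body can remove while you wait. Whenever removal runs between a treatment and its measurement, a late sample understates what was once there. MRI tracing has this problem: after a tiny manganese injection into mouse cortex, some targets brighten within hours and fade by the next day, probably because clearance overtakes a dwindling supply.

Your signal is the clot itself, so a late collection could cost you the whole cohort. How late is too late depends on the system. Fibrin can last for days in mice, but in rats, clots of 10-40 µm can be undetectable in both vessels and parenchyma by 24 hours.

That evidence is limited, so pilot your preparation. We suggest collecting immediately and at 1, 3, 6 and 24 hours. Mix in a low, known dose of red polystyrene beads, and exclude brains with few or none as failed injections. We will stain with laminin, after you give intravenous lectin, to locate each particle. Schedule the main collection while enough clots remain to score, and use beads for any question about leaving vessels over days.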